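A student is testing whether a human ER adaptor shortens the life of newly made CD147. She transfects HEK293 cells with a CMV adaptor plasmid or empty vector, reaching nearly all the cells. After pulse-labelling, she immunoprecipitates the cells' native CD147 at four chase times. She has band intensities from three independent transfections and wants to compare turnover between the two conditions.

1. What is the standard analysis, and when does it mislead?

One compares decay with and without adaptor. This can underestimate degradation of CMV-driven substrates, which probably swamp the disposal machinery and then need a weaker promoter.

2. Does that concern apply to her?

It does not, because her CD147 is endogenous. Only the adaptor is overexpressed.

3. How should she proceed?

She should keep her design, express total labelled CD147 at each time as a fraction of its starting signal, and compare the replicate curves. Faster loss with adaptor indicates accelerated turnover.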